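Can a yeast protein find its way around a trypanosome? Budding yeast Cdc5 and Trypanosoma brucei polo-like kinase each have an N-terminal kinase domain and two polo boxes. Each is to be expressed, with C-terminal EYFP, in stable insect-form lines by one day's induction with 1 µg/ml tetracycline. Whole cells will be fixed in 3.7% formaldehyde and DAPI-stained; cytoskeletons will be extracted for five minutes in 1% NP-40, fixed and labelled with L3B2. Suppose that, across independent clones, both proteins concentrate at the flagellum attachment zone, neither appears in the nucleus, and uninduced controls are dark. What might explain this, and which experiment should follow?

Dark uninduced controls and agreement between clones tie the signal to the induced proteins, while L3B2 identifies the attachment zone. Yeast has no such structure, so Cdc5 is probably recognizing a trypanosome partner through a feature the two kinases share.

Might EYFP have inactivated them? It sits at the opposite end from the kinase domain, and polo-like kinases generally tolerate fluorescent tags. Moreover, docking depends chiefly on binding surfaces, and the cells retain their own active kinase to phosphorylate docking partners. Even a loss of activity would be unlikely to send both proteins to the very structure where the native enzyme is found, so the interpretation stands.

The likeliest explanation is a conserved targeting surface, with Cdc5's nuclear import signals either unrecognized or overridden. That surface could lie in the polo boxes or the kinase domain. The next experiment is to express each protein's kinase domain and polo-box region separately as EYFP fusions, and see which reaches the L3B2-labelled zone.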